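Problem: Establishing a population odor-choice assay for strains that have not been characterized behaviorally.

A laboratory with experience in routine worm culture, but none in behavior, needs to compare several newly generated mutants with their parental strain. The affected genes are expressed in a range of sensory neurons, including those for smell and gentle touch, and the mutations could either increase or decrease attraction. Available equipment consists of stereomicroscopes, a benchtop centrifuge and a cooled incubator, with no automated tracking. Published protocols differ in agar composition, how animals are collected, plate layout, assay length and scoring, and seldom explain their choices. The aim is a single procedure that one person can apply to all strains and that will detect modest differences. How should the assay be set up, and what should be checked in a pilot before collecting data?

Use a two-spot assay with azide traps, scoring movement as well as choice, because touch mutants can be sluggish.

1. Pour 9 cm plates with 2% agar, 5 mM potassium phosphate (pH 6), and 1 mM each of calcium chloride and magnesium sulfate.
2. Wash synchronized young adults three times by settling, with identical timing. Place 100 to 150 centrally and wick dry.
3. Wait 15 minutes, since washed touch mutants may clump, as mec-4 does, and miss the fresh gradient.
4. Add 1 µl of odor and solvent at opposite ends, then 1 µl of 1 M azide to each 5 minutes later.
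5. After just over two hours at 20°C, count blind. Calculate odor minus control over arrivals, and report the fraction arriving.

In the pilot, time how long any clumps take to disperse, and give all strains the longest wait needed. Find a dilution giving a parental index near 0.5, starting with diacetyl at 1:1,000 to 1:100,000. Confirm that solvent alone scores zero, and check whether strain differences survive picking instead of washing, or a later count. Then collect three plates per strain on at least three days.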